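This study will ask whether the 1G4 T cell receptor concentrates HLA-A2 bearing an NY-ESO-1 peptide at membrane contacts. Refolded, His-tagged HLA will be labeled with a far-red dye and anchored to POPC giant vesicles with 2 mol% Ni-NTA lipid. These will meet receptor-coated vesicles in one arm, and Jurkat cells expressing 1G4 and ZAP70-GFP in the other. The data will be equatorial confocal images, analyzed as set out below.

**Baseline.** We will first measure enrichment without receptor for every preparation. Class I complexes made this way can hold vesicles together and accumulate between them, so testing against an assumed even coat could make an inactive receptor appear functional. Each protein will be imaged alone at the loading used throughout, which is 2 pmol per roughly 1.6 µg lipid in 200 µl, incubated for 30 minutes.

**Controls.** CD58 vesicles alone will serve as the negative control, and their mixture with CD2 vesicles as the positive control. Neither replaces the HLA-only sample.

**Quantification.** From background-subtracted mean intensities, we will compute R = I(contact) / [I(free A) + I(free B)], where A and B are the touching vesicles. Overlap alone predicts 1, and a lipid dye must remain near that value. Comparisons will use means from at least three preparations.

**Vesicle arm.** Receptor vesicles will carry a distinct lipid dye. Contacts will be classified as HLA–HLA or HLA–receptor before measurement and reported separately beside the baseline. Only the second class can count toward receptor binding.

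**Cell arm.** Fields will be photographed before cells arrive to locate existing patches, and vesicles will be diluted if their coats are uneven. Intensity at a cell contact will be divided by the free-membrane intensity of that single vesicle, with its junctions to other vesicles masked.

**Specificity.** We will conclude that recognition occurred if a weaker peptide variant on HLA-A2, at matched loading, gives less enrichment and less ZAP70 recruitment. Self-binding will not be grounds for excluding a batch.

**Limits.** Evidence for self-binding comes from a single laboratory and leaves its cause open. Before calling it native association, we would compare freshly size-excluded and mostly unlabeled HLA over a range of densities. We will not extrapolate it to class II MHC, other anchors, sparse coats or living membranes.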